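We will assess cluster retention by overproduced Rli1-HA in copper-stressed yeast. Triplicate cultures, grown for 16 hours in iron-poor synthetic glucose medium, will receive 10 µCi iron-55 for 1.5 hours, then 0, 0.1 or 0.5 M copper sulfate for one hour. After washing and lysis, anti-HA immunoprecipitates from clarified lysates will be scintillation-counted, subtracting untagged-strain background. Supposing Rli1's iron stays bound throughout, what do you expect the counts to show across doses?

Expect a clear signal without copper and much lower counts at both copper doses, possibly near the untagged background, even though Rli1 never releases its iron.

The reason is the concentration. Copper stress in yeast in synthetic medium is normally imposed at roughly tenths of a millimolar to a few millimolar. Your 0.1 and 0.5 M doses are 100 and 500 mM, around a hundred to a thousand times higher, and far beyond what the medium can bind. An hour in these acidic, concentrated solutions should kill most cells, damage their membranes and aggregate much of their protein. Washing will not reverse that aggregation.

The counts depend on both the iron bound per Rli1 molecule and the amount of Rli1 recovered. They would stay level only if recovery were similar across doses. Here, aggregated Rli1-HA is likely to be discarded with its iron-55 when the lysate is clarified, and carried-over copper may further impair antibody capture. Subtracting the untagged background corrects neither loss, so the decline would look misleadingly like cluster destruction.

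Check whether 0.1 and 0.5 mM were intended, and use doses at which cells remain viable over the hour. Immunoblot for HA in the supernatant, pellet and immunoprecipitate, and express counts per amount of recovered Rli1-HA. Under those conditions, retained iron should give roughly constant values across doses.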